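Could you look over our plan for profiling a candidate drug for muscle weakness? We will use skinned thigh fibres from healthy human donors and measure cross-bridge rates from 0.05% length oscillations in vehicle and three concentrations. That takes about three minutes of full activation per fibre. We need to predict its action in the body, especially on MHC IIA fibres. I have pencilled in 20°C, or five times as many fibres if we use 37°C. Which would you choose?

Choose 37°C and drop the fivefold allowance. Fast fibres' heat fragility appears to depend on handling, and cooling could change the drug response. Fix both ends with glutaraldehyde, clip onto the fixed regions, activate once at 15°C, and warm in relaxing solution. Keep your tiny oscillations and three-minute limit.

Expect about 5% exclusions for both MHC I and IIA. To obtain n of each, cautiously test n/(0.88 × the scarcer type's share). This expectation comes from one laboratory and does not cover your compound, so compare early tension losses between drug and vehicle.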